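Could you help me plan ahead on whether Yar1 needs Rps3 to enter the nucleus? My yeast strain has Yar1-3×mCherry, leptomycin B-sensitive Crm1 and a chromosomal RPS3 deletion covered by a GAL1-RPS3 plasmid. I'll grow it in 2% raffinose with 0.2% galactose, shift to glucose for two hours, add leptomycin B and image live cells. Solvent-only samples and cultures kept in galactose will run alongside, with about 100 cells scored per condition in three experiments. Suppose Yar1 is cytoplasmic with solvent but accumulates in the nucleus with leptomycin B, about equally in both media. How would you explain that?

Glucose represses GAL1 within minutes, and Yar1 binds newly made Rps3, which passes quickly into ribosomes. Leptomycin B traps proteins that enter the nucleus and normally leave through Crm1.

Could leftover Rps3 synthesis be carrying Yar1 in? Two hours spans several mRNA half-lives, and existing Rps3 is tied up in ribosomes, so very little free cargo should remain. If import depended on that trickle, accumulation should be clearly weaker in glucose, whereas yours is about equal.

Yar1 therefore appears to enter the nucleus without needing Rps3. It shuttles, and looks cytoplasmic with solvent because Crm1-dependent export outpaces import. Blocking that export reveals its entry in both media.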